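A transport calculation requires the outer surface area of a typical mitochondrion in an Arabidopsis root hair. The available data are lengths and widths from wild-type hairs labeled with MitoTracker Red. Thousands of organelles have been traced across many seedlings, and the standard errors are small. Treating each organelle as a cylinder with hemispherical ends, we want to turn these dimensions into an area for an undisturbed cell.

For total length L and width w, area is A = πwL, so any proportional length error passes directly into A.

Now consider how a length arises. Seedling i has a native median Lᵢ. Staining may alter the organelles by a factor s, and the dye outline may misrepresent them by a factor k:

observed length = s × k × Lᵢ + noise.

Averaging shrinks the noise but leaves s × k. Since MitoTracker Red can yield larger, longer Arabidopsis mitochondria than protein markers do, we cannot assume this product equals one. Dye data alone cannot separate it from L.

We therefore remove both factors by measuring L and w in unstained plants with a stable matrix reporter, and calculate A from those. An outer membrane reporter checks for marker effects and shows the boundary of interest.

The evidence is too sparse to supply standard factors. To estimate s, divide the average seedling median of stained reporter plants by that of mock-stained ones, using the reporter channel for both. To estimate k, divide dye length by reporter length within stained cells. Finding k = 1 says nothing about s.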